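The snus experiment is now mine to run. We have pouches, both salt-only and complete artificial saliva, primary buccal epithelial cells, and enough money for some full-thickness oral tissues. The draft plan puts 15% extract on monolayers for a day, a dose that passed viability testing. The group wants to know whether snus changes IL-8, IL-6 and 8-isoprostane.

That 15% was chosen on survival, which tells me little about secretion. Salt-only saliva at 5–20% can increase monolayer IL-8 with dose, up to something like 15-fold, while the cells stay viable. I could mistake that for snus activity or miss a real effect beneath it.

I'll let blank responses pick the recipe, strength and model together. My first candidate is full-thickness tissue with complete saliva, which is more physiological and gives no consistent IL-8 elevation. However, IL-6 can drop, and undiluted complete saliva may nearly double 8-isoprostane.

My pilot will therefore put 20–100% blank saliva on the apical surface, alongside buffer-treated and air-exposed tissues. I'll read supernatants neat, 1:5 and 1:25. Having fixed a tolerance from control variability, I'll keep the strongest saliva whose blank-to-buffer ratios pass for all three markers.

Every snus dose will contain that much saliva, and I'll report extract divided by blank beside raw concentrations and vehicle ratios. The evidence here is slim, and tissue sensitivity to products is unestablished, so I need an inflammatory positive control and additional donors.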